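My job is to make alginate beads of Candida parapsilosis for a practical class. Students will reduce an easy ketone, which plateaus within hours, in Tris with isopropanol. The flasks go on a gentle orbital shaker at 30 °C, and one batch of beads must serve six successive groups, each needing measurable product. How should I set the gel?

Bead breakage is the usual nuisance, but gentle shaking involves no stir bar to grind them. The setting agent needs more thought, because something added for firmness can change catalysis too. With this yeast, choosing calcium out of habit can forfeit conversion that fresh zinc beads would deliver.

That loss becomes substantial when the ketone is sluggish, however, and mine is easy, so both kinds should initially finish at about the same level. What counts for me is the sixth group. By then I should expect zinc beads to keep only about a tenth of their activity, and calcium beads over a third.

Ordinary calcium is right, then. I will drip the slurry into chilled 2% w/v calcium chloride, cure for 12 hours, wash three times in 50 mM Tris at pH 7.5, and issue 0.3 g beads per mL.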